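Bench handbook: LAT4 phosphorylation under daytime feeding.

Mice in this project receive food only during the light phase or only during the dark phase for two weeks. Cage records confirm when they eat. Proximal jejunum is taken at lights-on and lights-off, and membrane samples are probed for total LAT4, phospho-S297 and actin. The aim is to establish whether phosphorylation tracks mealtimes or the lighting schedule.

A blot of hastily scraped mucosa can show weak bands that reflect proteolysis and say nothing about feeding. Scraping probably breaks cells amid mucus and digestive enzymes. Washing and detaching whole villi matter most, and daily phosphorylation changes remain visible afterward.

1. Pilot the procedure, ideally alongside knockout tissue. Check for fragments and loss of full-length LAT4, because the phospho-S297 antibody offers no fallback on cryosections.
2. Use calcium- and magnesium-free PBS at 0–4°C. Protect the protein with protease and phosphatase inhibitors at collection, at lysis and preferably during chelation.
3. Slit the jejunum lengthwise. Clear away mucus with a coverslip at 45°, pressing lightly so the mucosa stays attached.
4. Drop 1–2 cm pieces into 20 mL PBS. Remove luminal enzymes with three 20 mL washes, shaking hard for 10 seconds each.
5. Rotate slowly in PBS with 2 mM EDTA for 30 minutes to weaken cell attachment. Discard the liquid.
6. Invert gently five times in 20 mL PBS and save the supernatant. Repeat in fresh PBS with 15 vigorous inversions. Examine both fractions for villi and adjust agitation if few appear.
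7. Spin at roughly 400 × g (about 1,500 rpm, depending on the rotor) for five minutes. Resuspend in PBS, spin at 1,000 rpm for three minutes, and discard the supernatant to remove single cells and debris.
8. Lyse with two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
9. Clear at 2,000 × g for 15 minutes. Collect membranes from the supernatant at roughly 100,000 × g for one hour.
10. Take up the pellet in 30 µL of that buffer, snap-freeze, and keep at −80°C.
11. Load 15 µg after 20 minutes in reducing Laemmli buffer at room temperature. Report (phospho-LAT4/actin)/(total LAT4/actin) to account for abundance.

Neither scraping losses nor phosphorylation drift during isolation have been quantified, so match handling times across groups.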